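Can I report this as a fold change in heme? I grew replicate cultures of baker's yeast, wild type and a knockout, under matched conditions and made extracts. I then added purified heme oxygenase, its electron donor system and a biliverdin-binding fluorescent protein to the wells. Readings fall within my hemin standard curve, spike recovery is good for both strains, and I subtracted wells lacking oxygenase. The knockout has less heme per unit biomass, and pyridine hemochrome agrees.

Yes, the usual calculation applies. Convert each corrected reading to heme with your standard curve, divide by the biomass extracted, and average the technical wells within each culture. Report knockout divided by wild type, with a confidence interval based on the independent cultures, and give the hemochrome result alongside it.

This enzyme and fluorescent protein pair can mislead when it is encoded inside the growing cells. There, even uninduced expression may consume heme and shift its balance differently in each genotype. A chemical assay would inherit the disturbance, and you would need strains lacking the construct to establish even the direction of the knockout's effect.

You added the proteins after extraction. Your yeast had finished growing before they met the reagent, so its consumption of heme is just the detection reaction. Your cultures are already free of the sensor, and an empty-vector group would have nothing to control for.

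The remaining concerns are ordinary analytical ones, which your blanks, spikes and second assay address. Go ahead and report the decrease for the conditions you used.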